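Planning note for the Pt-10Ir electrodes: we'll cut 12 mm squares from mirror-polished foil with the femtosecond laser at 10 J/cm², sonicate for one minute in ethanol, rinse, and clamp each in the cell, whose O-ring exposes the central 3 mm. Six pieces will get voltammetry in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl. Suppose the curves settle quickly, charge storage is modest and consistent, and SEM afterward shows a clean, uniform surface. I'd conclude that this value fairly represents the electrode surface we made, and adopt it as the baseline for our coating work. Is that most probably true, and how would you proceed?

I would expect polished Pt-10Ir to give a modest, repeatable charge storage value, so these results look ordinary. For the number to mislead, something would have to alter all six centers in the same way.

The best candidate is the laser. At 10 J/cm² it ejects nanoparticles, and an adherent deposit could survive a minute of sonication and add real surface area. But the exposed disk lies at least 4.5 mm from any cut, debris is heaviest near the kerf, and femtosecond heat damage is far more local still. A deposit thick enough to matter should raise the charge and show as texture in SEM. Cycling might remove loose particles before imaging, but then the settled curves would describe the cleaned surface anyway.

Could the value be falsely low instead? Ethanol leaves adsorbed fragments on platinum, but 0.8 V against Ag/AgCl in neutral saline is about 1.4 V on the reversible hydrogen scale, enough to oxidize them in the early cycles. Quick settling fits that. Seepage under the O-ring would enlarge the wetted area, though I would expect drift or scatter between clampings, and neither appears. Dissolved oxygen can add reproducible cathodic charge, which is a routine matter of defining the measurement conditions.

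I think the conclusion is very probably true, and I would go ahead as planned. I would integrate the cathodic current over time for a fixed, settled cycle, divide by the exposed 0.071 cm², and adopt the mean and standard deviation of the six pieces as the baseline. The coated pieces should then be measured with the same window, scan rate and aeration.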